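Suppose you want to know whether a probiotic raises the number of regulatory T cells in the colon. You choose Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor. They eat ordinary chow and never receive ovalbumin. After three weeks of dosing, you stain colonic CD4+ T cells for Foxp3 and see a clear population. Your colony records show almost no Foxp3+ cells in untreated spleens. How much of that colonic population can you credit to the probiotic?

Most people would take the spleen as the baseline, but it cannot speak for the gut. Without any ovalbumin, these mice can exceed wild-type Foxp3+ percentages in the intestine, despite having essentially no thymic Tregs and few splenic ones. Diet partly drives this background. Helios, Neuropilin-1 and DNA demethylation won't reveal its origin, since all three can look thymic. So measure undosed mice for each tissue and diet, and credit the probiotic only with the increase, checking both percentages and counts. Laboratories report mixed results, so find out what your own colony does.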